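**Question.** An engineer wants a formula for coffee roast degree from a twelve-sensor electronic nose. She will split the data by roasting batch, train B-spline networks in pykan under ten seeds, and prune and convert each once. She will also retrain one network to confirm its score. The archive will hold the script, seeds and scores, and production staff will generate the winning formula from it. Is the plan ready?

**Model answer.** The plan verifies an intermediate result, then relies on a later stage that selects among alternatives. A near tie in such a stage can be broken differently by minute numerical changes, so apparently equal intermediates may lead to unequal products.

The intermediate here is the network, and the product is the formula assembled by choosing and fitting a function for each edge. With spectral data, identical pykan runs can match in network score to six decimals yet give formulas ranging from accurate to unusable, probably through magnified floating-point differences. For gas sensors this is a suspicion, but the conversion is the same. Her winner could be a lucky extraction that staff never recover, leaving them a worse formula with her score attached.

She should therefore test the conversion's repeatability before relying on any seed. At least three seeds, including the worst and the winner, need about six identical runs each, some in one process and some in new ones. Matching networks with differing formulas would confirm the problem.

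Every formula also needs a validation accuracy and a fidelity score, 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n are formula and network predictions. Fidelity below about 0.5 provisionally marks a failure. She should archive each formula as it appears, choose before opening the test set, and hand production the actual coefficients.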